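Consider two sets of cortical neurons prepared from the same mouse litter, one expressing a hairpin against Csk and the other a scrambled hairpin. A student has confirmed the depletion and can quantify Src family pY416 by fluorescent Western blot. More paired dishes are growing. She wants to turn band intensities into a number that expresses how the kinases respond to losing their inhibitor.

The natural first attempt is to divide knockdown lysate pY416 by control lysate pY416. But the control band is a sum, M + I, of plasma membrane and internal signals. Csk works mainly at the membrane, so suppose depletion multiplies only M by a. With f = M / (M + I), the lysate changes by

(aM + I) / (M + I) = 1 + f(a − 1).

When f is small, this stays near one despite substantial activation.

We therefore need to sample M. Tag intact cells with membrane-impermeable biotin, quench, extract in Triton, save an input, and collect on streptavidin. Omit SDS during extraction, since it would separate the untagged kinases from their tagged partners.

If the beads recover a constant fraction c of M, then R = pull-down pY416 / input pY416 = cM / (M + I). Hence

R(knockdown) / R(control) = a / [1 + f(a − 1)],

which approaches a for small f. Test this quotient against one across litters.

Uniform activation cancels out, so inspect each band too. The dilution model is probable but unproven, and constant recovery needs checking with total Src and Fyn blots.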